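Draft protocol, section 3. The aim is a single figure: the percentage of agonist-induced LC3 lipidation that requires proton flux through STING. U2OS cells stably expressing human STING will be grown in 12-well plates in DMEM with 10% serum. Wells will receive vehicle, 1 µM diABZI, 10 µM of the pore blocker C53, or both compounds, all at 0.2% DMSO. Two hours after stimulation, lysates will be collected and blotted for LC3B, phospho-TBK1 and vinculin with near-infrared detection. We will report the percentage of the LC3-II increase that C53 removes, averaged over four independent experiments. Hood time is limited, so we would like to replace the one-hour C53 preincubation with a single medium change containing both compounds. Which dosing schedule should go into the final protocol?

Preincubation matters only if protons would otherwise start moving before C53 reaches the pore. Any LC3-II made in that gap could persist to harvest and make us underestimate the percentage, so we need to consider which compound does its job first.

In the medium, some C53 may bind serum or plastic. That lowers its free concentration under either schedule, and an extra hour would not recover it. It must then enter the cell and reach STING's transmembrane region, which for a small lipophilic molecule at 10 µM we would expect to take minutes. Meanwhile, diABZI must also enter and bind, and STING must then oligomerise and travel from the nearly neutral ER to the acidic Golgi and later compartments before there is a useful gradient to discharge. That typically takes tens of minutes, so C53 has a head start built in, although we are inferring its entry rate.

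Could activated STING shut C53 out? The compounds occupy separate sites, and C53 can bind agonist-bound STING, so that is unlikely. Early binding has a possible cost, however. Our percentage assumes that everything C53 removes was removed by stopping protons, yet a compound lodged in STING's membrane region might also change its transport. A blocked pore at the Golgi and a protein that never got there could give the same faint LC3-II band. A lysate does not show location, so we could not tell them apart.

We cannot work out from the binding site whether transport suffers. There is limited experimental evidence that preincubated or co-added C53 can strand STING before the Golgi while leaving phospho-TBK1 intact. Both proposed schedules could therefore inflate the figure, and agree with each other while doing so. Not every lab finds the same thing, so we should look in our own line, staining STING and GM130 at half-hour intervals with diABZI alone, with co-added C53 and with delayed C53.

We will write in delayed addition. Cells get 1 µM diABZI at time zero and 10 µM C53 when Golgi staining peaks, usually near 60 minutes in U2OS cells, before much lipidation has developed. Waiting much longer would let LC3-II form that C53 does not reverse. Controls get matching additions to a final 0.2% DMSO, and we lyse at two hours.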